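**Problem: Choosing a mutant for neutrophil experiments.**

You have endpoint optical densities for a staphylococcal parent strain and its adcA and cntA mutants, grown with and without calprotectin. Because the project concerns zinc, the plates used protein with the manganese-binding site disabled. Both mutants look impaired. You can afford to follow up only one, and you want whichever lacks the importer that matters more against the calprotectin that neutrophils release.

A ranking taken straight from these plates could send you after an adcA defect that vanishes with native protein. Disabling the manganese site leaves manganese and ferrous iron available. The freed metals appear to obstruct zinc delivery by staphylopine and Cnt, shifting the burden to AdcA. Neutrophil calprotectin has both sites, so Cnt may fully cover for the missing importer.

**Remedy**

1. Before choosing, regrow all three strains with wild-type calprotectin, at doses running from no inhibition of the parent to strong inhibition. Hold background metals constant and avoid excess manganese.
2. Subtract blanks and compute each strain's R, its density with protein divided by its density without.
3. Rank the mutants at each dose by 1 − R(mutant)/R(parent), using only the new plates.
4. If the adcA defect disappears, check a double mutant. Growth below both single mutants indicates overlapping functions.

File the original plates as measurements made with other metals available. Evidence for the discrepancy is narrow, so compare the two proteins side by side if you need its size in your strain.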